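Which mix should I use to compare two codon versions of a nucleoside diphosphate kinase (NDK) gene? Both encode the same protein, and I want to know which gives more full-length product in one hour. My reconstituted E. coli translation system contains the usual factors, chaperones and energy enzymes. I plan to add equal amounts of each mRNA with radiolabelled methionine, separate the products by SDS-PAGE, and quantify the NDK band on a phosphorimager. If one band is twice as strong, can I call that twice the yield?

Use your ordinary mix, and yes, read twice the background-corrected band signal as twice the yield.

NDK does cause trouble in these systems when a reaction has to depend on the activity of newly made enzyme. Leaving out the purified protein does not ensure an inactive starting mix, and trigger factor preparations can bring in high NDK-like activity that stringent repurification fails to lower. Someone measuring nucleotide conversion would therefore omit trigger factor, repurify the other proteins and wash the ribosomes.

You are measuring incorporated radiolabel. Only chains synthesized during your incubation acquire labelled methionine. Any enzyme that arrived with the components, whether NDK or adenylate kinase, is unlabelled and gives no phosphorimager signal, even if it runs right beside your product. The same goes for the purified NDK in your energy system, which helps both reactions equally. Your two products also contain the same number of methionines, so their signals are directly comparable.

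The usual procedure is all you need:

1. Prepare one master mix containing the labelled methionine, and divide it among replicate tubes.
2. Add equal molar amounts of the two mRNAs to their respective tubes, with the customary no-template lane.
3. Incubate for one hour at 37°C, and stop all the reactions together.
4. Heat in SDS sample buffer, load equal volumes, and run a gel suited to small proteins.
5. Fix and dry the gel, then expose the screen within its linear range.
6. Integrate each full-length band, subtract local background, and divide the mean for one construct by the mean for the other.

Keep trigger factor and the energy enzymes in, use the ribosomes as they are, and choose the codon version with the stronger labelled band.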